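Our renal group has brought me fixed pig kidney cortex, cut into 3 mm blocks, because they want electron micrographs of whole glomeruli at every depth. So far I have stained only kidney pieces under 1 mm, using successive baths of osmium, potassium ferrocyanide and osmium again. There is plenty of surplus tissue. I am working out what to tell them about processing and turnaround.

I can estimate the first osmium time from thickness squared, which means about nine times the 1 mm duration, and split a block to check penetration. The ferrocyanide needs more thought. It can wash osmium away, starting with the outermost glomeruli, and a very long stay at room temperature can disintegrate a block. A short stay may leave the inner glomeruli poorly contrasted.

What is known comes from brain, where 17–22 hours at room temperature with another osmium step can work well at 2 mm. Even there, labs differ over when damage begins, so I cannot borrow a limit for kidney.

I will look for a protocol validated on comparable kidney blocks and use it unabridged. Failing that, I will put osmicated surplus into buffered 2.5% ferrocyanide at room temperature, withdraw pieces at 1.5, 6, 12, 18 and 24 hours, and finish them all alike. Electron microscopy should reveal any bleached margins or dull interiors. I will quote a turnaround once I know the earliest time that gives clear membranes in both places.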